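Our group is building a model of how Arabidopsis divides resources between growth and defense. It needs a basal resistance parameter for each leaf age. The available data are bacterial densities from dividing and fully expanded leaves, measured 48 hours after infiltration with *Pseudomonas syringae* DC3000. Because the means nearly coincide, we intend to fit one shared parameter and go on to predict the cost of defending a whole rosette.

The usual approach reads resistance directly from wild-type counts, but those reflect only the defense that survives the pathogen's interference.

Let A be the extra restriction, in log₁₀ units, that mature tissue can impose, and let M be the portion the bacterium cancels. The observed gap in mean log₁₀ CFU/cm², young minus mature, is D = A − M. Sharing a parameter because D is zero assumes M is zero. Yet DC3000 can cancel essentially all of A, most likely because coronatine inhibits salicylic acid responses.

To shrink M, assay an existing coronatine-deficient strain together with its parent. Deliver each into both ages on the same plants at OD600 0.0002 in 10 mM MgCl₂, checking initial loads. Harvest eight four-disc pools per group at 48 hours, and do the experiment three times independently.

Fit log density against age, strain and their interaction. If only the mutant gives a clearly positive D, use separate age parameters, informed by that gap and its confidence interval. Evidence across labs is inconsistent, so measure this under your conditions before predicting costs.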